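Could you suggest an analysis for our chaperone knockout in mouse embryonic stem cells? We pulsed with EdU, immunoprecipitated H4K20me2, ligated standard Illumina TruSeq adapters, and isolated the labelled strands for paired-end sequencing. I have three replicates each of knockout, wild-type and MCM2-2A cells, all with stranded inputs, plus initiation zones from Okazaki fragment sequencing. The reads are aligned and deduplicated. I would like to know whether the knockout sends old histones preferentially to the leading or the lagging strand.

The usual partition score suits these libraries. In SCAR-seq, the sign needs reversing when read 1 represents the complement of the nascent strand, as is reported for IDT xGen UDI-UMI adapters. You used standard TruSeq adapters, so that exception does not apply, and you can proceed as follows.

1. Split the fragments by the alignment of read 1, calling the forward-strand signal F and the reverse-strand signal R. Count each pair once, since read 2 maps in the opposite direction.
2. Calculate counts per million for each strand in 1 kb windows, for both the immunoprecipitates and the inputs.
3. Smooth each track by averaging over 30 neighbouring windows on either side.
4. Subtract the matched input strand by strand, and set negative values to zero.
5. Remove windows in which both strands are below 0.3 counts per million.
6. Calculate **(F − R)/(F + R)** and leave its sign as it is. Positive values mean more signal on the nascent forward strand.
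7. Average the scores around your initiation zones, plotting each replicate separately.
8. Look at MCM2-2A first, as the routine control. Its H4K20me2 strongly favours the leading strand, so expect negative scores left of the zones and positive scores to the right.
9. Compare the knockout with wild type. A shift towards the MCM2-2A shape means that parental histones favour the leading strand, while a shift towards the mirror image means that they favour the lagging strand.

Describe any bias as a difference in relative occupancy, because the score cannot tell you whether histones moved to the other daughter strand or were lost. If that distinction becomes important, measure H4K20me2 on nascent chromatin with spike-in-normalised ChOR-seq. For the question of which strand is favoured, the data you already have are sufficient.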